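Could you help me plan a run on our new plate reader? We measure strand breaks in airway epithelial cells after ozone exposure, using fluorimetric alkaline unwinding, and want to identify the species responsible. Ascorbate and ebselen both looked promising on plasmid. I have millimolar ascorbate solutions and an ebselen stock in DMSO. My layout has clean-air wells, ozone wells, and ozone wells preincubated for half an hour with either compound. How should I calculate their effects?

First add clean-air wells containing ascorbate, ebselen or DMSO alone, handled exactly like the exposed wells, plus a positive control. Otherwise, breaks caused by an additive could conceal its protection.

Compounds that preserve plasmid can injure cells. Concentrated DMSO does, and carboxy-PTIO alone can produce some 60% comet damage in lymphocytes, unaltered by plasma exposure, despite appearing benign elsewhere. Experience with millimolar ascorbate is also mixed, so let your own wells decide.

If an additive exceeds the buffer baseline beyond replicate variation, cut its dose or incubation and retest plasmid protection. Replace it if nothing works. Then run additive and vehicle at zero and several nonsaturating ozone durations in three or more independent experiments.

Plot the uncorrected damage. High and flat means reagent damage, a normal start with a slower climb means protection, and overlap with vehicle means none. Only with low, comparable baselines should you calculate 1 − (rise with additive)/(rise with vehicle), measuring each rise from its own clean-air value. Confirm the species by direct measurement or an unrelated scavenger.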